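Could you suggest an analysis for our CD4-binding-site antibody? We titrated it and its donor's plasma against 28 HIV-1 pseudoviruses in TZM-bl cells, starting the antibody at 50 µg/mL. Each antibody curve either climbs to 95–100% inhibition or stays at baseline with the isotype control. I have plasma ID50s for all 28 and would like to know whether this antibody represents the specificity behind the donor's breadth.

A neutralization curve rises until the susceptible fraction of virions is blocked. When that fraction is about half or less, IC50 can miss real activity, and a control-validated absolute IC20 is needed. Your responding curves reach 95–100% and the rest are flat, so use IC50 as usual.

Call viruses sensitive at IC50 below 50 µg/mL and compare these calls with plasma. Calculate Spearman's correlation between IC50 and ID50, tying resistant viruses as least potent. Overlapping calls and a strong negative correlation support a shared specificity, which you should confirm with epitope mutants.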